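A kinetic assay of KPC-2 is supposed to tell you how efficiently that enzyme destroys an antibiotic. I read that the traditional phosphate buffer gets in the substrate's way, probably by sitting in its binding pocket. There's enough phosphate to depress the answer severalfold without spoiling the fit.

My other reading concerned how organic acids affect bacteria in slightly acidic broth. Strong phosphate, innocuous alone, can turn an acid that encourages growth into one that suppresses it, perhaps by adding ionic stress. I see a shared pattern: a minor influence, multiplied by concentration, goes unnoticed because nobody varies it.

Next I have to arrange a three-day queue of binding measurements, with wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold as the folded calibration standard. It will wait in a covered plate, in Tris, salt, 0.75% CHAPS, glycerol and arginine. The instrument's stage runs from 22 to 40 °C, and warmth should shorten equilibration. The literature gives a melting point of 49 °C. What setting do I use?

My equivalent of phosphate is CHAPS, present in every well and so far in excess that loose association could matter. It probably stabilises the unfolded chain by covering its hydrophobic patches. On a warm stage my standard could lose activity, inflating every fresh sample read against it. The phosphate problems call for a weaker or different buffer, but I want the detergent for solubility, so I'll work with temperature.

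The particular fact I need is that this trimer's midpoint is around 37 °C in 0.75% CHAPS. The literature's 49 °C belongs to detergent-free buffer. Reports on other proteins disagree even about direction, so I'll check with tryptophan fluorescence scans of my actual formulation and a control lacking CHAPS. I expect to set the stage to 25 °C, as long as that's below where the curve starts to move. On days 0, 1 and 3 I'll compare the standard with an aliquot kept at −70 °C.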